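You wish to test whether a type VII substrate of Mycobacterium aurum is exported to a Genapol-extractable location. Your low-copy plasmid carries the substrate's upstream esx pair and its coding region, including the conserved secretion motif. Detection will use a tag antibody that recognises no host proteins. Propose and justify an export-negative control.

**Model answer.** Cross-reacting bands are the usual concern, but this antibody excludes them.

The harder issue is how to create a true zero, because crippling a component often leaves consequential activity. In yeast, degrading the chromosome-separation regulator securin can even have the opposite effect to deleting it, probably because a working remnant survives.

The tempting partial measure here is a motif point mutation. If that mutant stayed extractable, real signal would be scored as background. This can happen in M. marinum even when release into the medium ceases, although the reason is unknown and its extension to M. aurum is only suspected.

I would therefore delete both esx genes, which can remove both signals, while retaining the promoter, ribosome-binding site and intact tagged substrate. I would require substrate in whole cells but neither in supernatant nor in extract, with lysis and surface markers behaving normally. Should extractable signal remain, I would test a mutant of the responsible secretion system.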